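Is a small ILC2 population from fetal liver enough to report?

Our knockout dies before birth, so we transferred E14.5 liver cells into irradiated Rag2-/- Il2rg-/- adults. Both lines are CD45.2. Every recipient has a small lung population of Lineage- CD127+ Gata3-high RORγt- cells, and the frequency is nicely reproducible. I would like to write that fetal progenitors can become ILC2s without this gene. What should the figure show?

It should show ST2 and CD25 within that gate, with absolute counts for knockout recipients, wild-type recipients and irradiated mice given no cells. Your hosts may have their own immature Gata3-high lung cells, which lack both markers and could reproducibly conceal a complete block. Findings vary between labs, so test your own animals.

Make your claim only if ST2+ CD25+ cells clearly exceed the no-cell group, which should have almost none, while wild-type recipients have plenty. If your population lacks those markers, call it inconclusive until you have sorted and genotyped it.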